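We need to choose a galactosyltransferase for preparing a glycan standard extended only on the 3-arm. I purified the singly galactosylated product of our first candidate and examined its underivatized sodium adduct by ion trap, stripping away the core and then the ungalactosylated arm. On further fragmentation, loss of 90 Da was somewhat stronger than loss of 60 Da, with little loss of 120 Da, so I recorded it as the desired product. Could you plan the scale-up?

Spectra like yours arise when the branching mannose, now the reducing end, breaks across its ring. The losses reflect both its remaining linkage and the cleavage that made the ion. For a retained 6-arm, the 60, 90 and 120 Da losses run about 5:3.5:1 if the core left last, but about 4:6:1 if the 3-arm left last. Your enzyme may therefore be extending the wrong arm, so settle that before ordering reagents.

First, run a known glycan with a longer 6-arm through both orders, because these ratios have little validation across instruments. Then reanalyze your intact product, removing the short arm before the core. Divide the 90 Da intensity by the 60 Da intensity for each route.

If that value drops from about 1.5 to about 0.7, the product is mainly extended on the 6-arm, and you should screen another enzyme. Scale up only when the 90 Da loss dominates both others at least fivefold. Values above the route's 1→6 range but below that threshold suggest mixed products. Assess final purity chromatographically, since these spectra can hide a minor isomer.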